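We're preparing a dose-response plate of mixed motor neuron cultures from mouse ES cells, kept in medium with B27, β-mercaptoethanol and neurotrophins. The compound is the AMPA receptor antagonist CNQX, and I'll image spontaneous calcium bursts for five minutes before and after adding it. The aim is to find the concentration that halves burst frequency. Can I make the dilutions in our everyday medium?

Yes. β-Mercaptoethanol becomes a concern when asking whether RSL3 can induce ferroptosis, because it protects these cultures from that death. Labs vary on this, so such assays warrant a comparison with and without it. You are measuring minutes of receptor blockade, with no oxidative challenge, and withdrawing it could just add stress.

Hold β-mercaptoethanol and solvent constant across wells. Divide each well's burst frequency by its own baseline, compare with vehicle additions, and fit the result against log concentration. Use your everyday medium throughout.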